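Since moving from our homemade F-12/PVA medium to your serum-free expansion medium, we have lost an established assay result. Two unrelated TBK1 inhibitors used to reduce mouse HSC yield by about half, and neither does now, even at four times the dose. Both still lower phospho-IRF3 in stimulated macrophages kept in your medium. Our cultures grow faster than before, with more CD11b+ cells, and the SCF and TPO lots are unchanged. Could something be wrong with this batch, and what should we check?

A faulty batch is possible, but my best bet is that the formulation is hiding the dependence on TBK1. Albumin-containing expansion media like ours promote differentiation and inflammatory cytokine release, while PVA keeps both low. Your macrophage result argues against degraded inhibitors or extensive binding by albumin, provided it used comparable doses without added serum.

I would consider these causes, in order:

- The HSCs no longer need TBK1 as much. Cytokines from differentiating cells may replace the basal interferon signaling it supports, so higher doses may not help. Faster growth and more CD11b+ cells both fit, though this mechanism is unproven. Your original result would then be real but specific to the medium.
- The culture has shifted toward myeloid progenitors, obscuring the HSC count. Recount absolute lineage-negative EPCR+ CD150+ LSKs with beads, since Sca-1 alone is unreliable in inflammatory conditions. If the effect reappears, use that gate and shorten the culture or seed fewer cells.
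- This lot contains an inflammatory contaminant such as endotoxin, which can promote myeloid differentiation. Compare a second lot, run an endotoxin assay with a spike recovery control, and test the cultures for mycoplasma. A difference between lots would justify replacing it.

The quickest way to separate these is to split one HSC sort across F-12/PVA, the current lot and a second lot, each with vehicle and both inhibitors at the original and fourfold doses. Use triplicates with matched cytokines, coating, density and feeding, and compare inhibitor to vehicle ratios at day 3 or 4 and your usual endpoint. If both of our lots lose the effect while F-12/PVA retains it, the formulation is responsible. A 1:1 mixture of the media can then hint at whether an added component is protective. To test compensation, measure supernatant CCL5, IL-1β and IFN-β, and see whether 160 ng/mL IFN-γ in PVA selectively helps inhibited cells, even partly. Confirm target inhibition in the cultured progenitors too, to exclude lower free drug. If F-12/PVA also fails, check the mice, sort and inhibitor dilutions.

Please send us the lot number, storage history and flow plots so we can review the batch records and advise on formulation differences. Meanwhile, I would keep this assay in F-12/PVA, since a negative result in our medium does not show that TBK1 is dispensable.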